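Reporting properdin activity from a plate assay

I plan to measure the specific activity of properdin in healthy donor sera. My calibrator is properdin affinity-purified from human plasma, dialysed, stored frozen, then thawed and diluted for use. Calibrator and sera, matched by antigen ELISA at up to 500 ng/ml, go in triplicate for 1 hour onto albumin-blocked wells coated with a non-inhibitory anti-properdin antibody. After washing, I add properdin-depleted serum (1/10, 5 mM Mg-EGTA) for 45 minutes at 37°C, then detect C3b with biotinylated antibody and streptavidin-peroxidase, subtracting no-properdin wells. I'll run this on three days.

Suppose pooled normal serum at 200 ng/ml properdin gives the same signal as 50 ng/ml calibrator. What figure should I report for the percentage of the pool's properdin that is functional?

You should not report a percentage functional from these data. The arithmetic gives 50/200, or 25%, but that means only that the pool has a quarter of this calibrator's activity per nanogram at that point on the curve.

Calling it 25% functional assumes that the calibrator behaves like fully active native properdin. Serum properdin circulates as dimers, trimers and tetramers, with activity increasing with size. Purification and especially freezing and thawing produce larger, non-native aggregates, often called activated properdin. These bind C3b with high avidity and are unusually good platforms for convertase assembly. Your calibrator is thawed and used without removing them, and the capture antibody will retain them. Matching by antigen ELISA does not match oligomer size, and because C3b deposition amplifies itself, aggregates could plausibly explain the whole fourfold difference. All of the pool's properdin could be working normally. Triplicates and three assay days would simply reproduce the bias.

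Use aliquoted normal pooled serum as the reference, define its activity as 100%, and report each donor relative to it at matched antigen concentration, using dilutions in the responsive range. If you need a purified standard, remove aggregates by size exclusion after thawing, keep it cold without refreezing, and use it promptly, checking that its dilution curve parallels that of serum. Even then, the result is a relative specific activity, since the assay does not count functional molecules.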